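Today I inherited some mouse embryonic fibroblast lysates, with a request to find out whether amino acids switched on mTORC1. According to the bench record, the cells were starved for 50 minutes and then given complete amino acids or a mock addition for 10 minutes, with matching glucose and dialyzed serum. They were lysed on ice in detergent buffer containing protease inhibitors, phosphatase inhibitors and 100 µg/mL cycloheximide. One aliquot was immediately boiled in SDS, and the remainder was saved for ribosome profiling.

A phospho-S6K band records the balance of kinase and phosphatase activity in the cells up to the moment they were broken open. To interpret it, I need to know what differed between the dishes while the cells were alive.

Cycloheximide would matter if it had been in the culture medium. Cells that cannot translate accumulate amino acids, but they also stop renewing NPRL2, one of the GATOR1 proteins that keep mTORC1 off during starvation. Tagged, overexpressed NPRL2 halves in about 15 minutes, although the native rate is uncertain. After such a treatment, I could not credit a stronger band to amino acids alone.

Here, though, the drug first appears in the cold lysis buffer, where it holds ribosomes in place for profiling. Signaling had already been stopped, and my aliquots were boiled at once. No living cell spent time with translation blocked, and the amino acids were supplied directly. I can use the standard analysis without an NPRL2 time course.

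1. I will load equal amounts of the boiled aliquots, placing each stimulated sample beside its mock-treated partner on the same gel.
2. I will probe for S6K phosphorylated at T389 and for total S6K, and check the transfer with a total protein stain.
3. I will choose exposures within the linear range and subtract the local background from each band.
4. I will divide the phosphorylated signal by total S6K for every sample.
5. I will compare stimulated and mock ratios within each independent preparation, then summarize the change and its spread. If the starved band is too faint to quantify, I will show the ratios themselves, since a fold change would be unreliable.

If the ratio is consistently higher after stimulation, I will write back that amino acids activated mTORC1 in these fibroblasts. The samples I already have are suitable for answering that question.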